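A hasty reader blames the model when a map of a species' ancient range scores worse after species-poor fossil sites are dropped. But those sites can lie mostly in places predicted unsuitable, so the filter removes easy correct absences. Whenever retention is tied to the property under study, the remainder misrepresents the whole.

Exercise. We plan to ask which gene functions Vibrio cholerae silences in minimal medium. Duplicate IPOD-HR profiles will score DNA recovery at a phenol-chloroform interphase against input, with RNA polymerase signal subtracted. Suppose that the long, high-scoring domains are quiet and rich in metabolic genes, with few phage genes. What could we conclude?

Solution. This census also covers only what passes a selection, and will underrate any class that passes poorly. The interphase corresponds to the retained sites, and poorly recovered complexes to the dropped ones, although only the logic is shared. Concluding that silencing mostly spares foreign genes would be unjustified.

In this species, positive domains are GC-richer and enriched for metabolism, while AT-rich acquired DNA overlapping the silencer H-NS often scores negative, probably by partitioning elsewhere. Invert the scores, recompute thresholds and call a second set of domains. Keep those with low transcription that are depleted before polymerase subtraction, since subtraction can itself create troughs. Then test gene functions in each class separately.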